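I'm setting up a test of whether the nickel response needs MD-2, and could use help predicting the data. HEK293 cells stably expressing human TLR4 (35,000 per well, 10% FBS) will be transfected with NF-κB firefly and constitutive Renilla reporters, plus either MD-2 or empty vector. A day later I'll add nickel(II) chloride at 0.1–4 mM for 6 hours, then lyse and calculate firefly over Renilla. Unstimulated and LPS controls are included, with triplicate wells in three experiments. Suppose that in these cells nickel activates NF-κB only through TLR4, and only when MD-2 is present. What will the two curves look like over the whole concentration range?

Let's draw nickel concentration along the bottom and firefly over Renilla up the side. Under our assumption, only the MD-2 wells can induce firefly, so the question is whether anything else moves the ratio.

Millimolar nickel could injure cells and lower Renilla. To fake a threefold response, though, Renilla would have to fall by two thirds while firefly held steady. Cells that die or detach lose both enzymes, and blocked translation affects both too. Six hours is also a short exposure, with Renilla already accumulated from the previous day. We may get some distortion at 2–4 mM, visible in the raw counts, but it is unlikely to create or erase the difference between the arms.

Serum proteins and amino acids will bind some nickel. That mainly weakens the lowest doses and applies equally to both curves.

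With MD-2, we should see little response at 0.1 mM, a clear rise through several hundred micromolar, and a plateau at roughly 1–2 mM, possibly sagging by 4 mM as stress limits expression. With empty vector, we should see an essentially flat line near baseline throughout, with more scatter at the top. LPS should show the same dependence on MD-2.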